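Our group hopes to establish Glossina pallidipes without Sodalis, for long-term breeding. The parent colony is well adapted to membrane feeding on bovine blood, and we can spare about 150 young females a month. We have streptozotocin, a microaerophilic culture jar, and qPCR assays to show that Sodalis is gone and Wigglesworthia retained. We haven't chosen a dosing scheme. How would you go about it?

Many people would worry about getting this species to take a membrane, but your colony already does.

The gap is that all your measurements concern microbes, whereas success depends on the insect. A drug can discriminate perfectly between two bacteria and still injure the creature carrying them, so optimising on microbial results alone can lead you to a dose that the host cannot breed on.

You might therefore select the strongest treatment that spares Wigglesworthia, and spend months of females on cages that soon stop producing.

In G. morsitans morsitans on horse blood, 2.5–20 µg/ml causes ovarian atrophy and ends deposition after one cycle with no fall in Wigglesworthia, probably by harming the fly itself. Continuous feeding at 0.5 µg/ml preserves fecundity and gives cleared offspring. The evidence is narrow, so for your species and blood both the hazard and the remedy need checking.

Pilot a tight range, say 0.25, 0.5 and 1 µg/ml, beside untreated flies. Dose every meal from emergence and record larvae per surviving female for at least two cycles, since one birth can precede sterility. If deposition stops, dissect ovaries and measure Wigglesworthia. Save every pupa by cycle and test offspring by qPCR and culture. Adopt the lowest dose that combines clearance with sustained breeding, and size your cages from its yield.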